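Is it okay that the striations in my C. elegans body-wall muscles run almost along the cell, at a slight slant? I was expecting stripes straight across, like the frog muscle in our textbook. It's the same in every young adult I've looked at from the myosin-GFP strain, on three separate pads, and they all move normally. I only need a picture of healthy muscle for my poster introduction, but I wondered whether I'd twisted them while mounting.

Yes, that's exactly how healthy worm muscle should look. C. elegans body-wall muscle is obliquely striated. In frog muscle, neighbouring filaments line up in register, so the bands run straight across the fibre. In the worm, the filaments still run lengthwise, but each is staggered relative to its neighbour, so the bands lie only about 6 degrees off the long axis. You haven't caused that by mounting them. In a twisted worm, the whole strip of muscle cells would spiral around the body.

For the poster, choose an animal with a muscle quadrant lying flat against the coverslip, and frame one or two of the spindle-shaped cells with crisp, parallel stripes. A 40× or 60× objective works well, and a region away from the vulva gives the simplest pattern. If movement blurs the picture, mount the worms in about 5 to 10 mM levamisole and give them a few minutes to settle.

Add a scale bar and a caption such as "Normal obliquely striated body-wall muscle in a young adult C. elegans, with thick filaments labelled by myosin-GFP", which will help anyone else who is expecting the textbook frog pattern.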